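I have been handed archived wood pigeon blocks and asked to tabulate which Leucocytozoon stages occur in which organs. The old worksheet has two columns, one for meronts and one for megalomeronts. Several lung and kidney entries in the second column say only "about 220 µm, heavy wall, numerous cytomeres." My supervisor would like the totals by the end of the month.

I cannot simply add these up, because none of those descriptions mentions a central body, the enlarged nucleus of a single host cell. A vessel stuffed with ordinary meronts would fit them equally well. Each such mistake would add a false megalomeront, lose many meronts and conceal a blocked vessel.

So I need to know what each wall is made of. I will order consecutive 2 µm sections, searching the H&E levels for central bodies and staining their neighbors for alpha-smooth muscle actin. Normal vessels on each slide will show whether the stain works. A positive ring alone will not convince me, as myofibroblasts in capsules can label too. I also want vascular anatomy, such as an inner cell lining, red cells behind an intact wall, and side branches.

The worksheet needs two more columns. Structures with matching actin and anatomy go under "intravascular meront cluster," and unresolved ones go under "stage undetermined." Megalomeronts must show their central body. The sparse evidence for clusters comes from owls, so I will check that my pigeon calls hold from section to section.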